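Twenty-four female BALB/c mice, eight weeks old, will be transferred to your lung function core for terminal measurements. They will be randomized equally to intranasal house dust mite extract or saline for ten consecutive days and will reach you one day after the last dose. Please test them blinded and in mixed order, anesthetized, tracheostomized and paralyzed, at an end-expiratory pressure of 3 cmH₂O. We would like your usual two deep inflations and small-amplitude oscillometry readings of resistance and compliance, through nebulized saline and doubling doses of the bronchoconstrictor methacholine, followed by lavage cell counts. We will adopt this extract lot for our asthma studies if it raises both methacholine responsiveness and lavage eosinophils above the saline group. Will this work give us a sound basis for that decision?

Ten days is a fairly short exposure, so will the mice have anything to measure by day eleven? Mite extract sensitizes through the airway without added adjuvant, and T cell priming takes roughly a week. The final doses should therefore act as challenges, and BALB/c mice readily mount this kind of response. Eosinophils persist for days, so a one-day gap won't lose them. Longer dosing might give a larger effect, but an active lot should show itself on this schedule.

Could the lungs drift while the animals are on the ventilator? Small airspaces gradually close under anesthesia, lowering compliance, and inflamed lungs close more readily. However, the two deep inflations reopen them and give every mouse the same starting volume history, while 3 cmH₂O limits further collapse. Any extra closure provoked by methacholine in the treated mice is part of the responsiveness being tested. The saline aerosol provides each animal's baseline, and paralysis keeps breathing efforts out of the readings.

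What if the inflations relax the airway muscle enough to hide a difference? Stretch does relieve constriction, but the effect is brief, and each new dose contracts the muscle again. The small oscillations disturb it very little. Some methacholine effect may carry over between doses, but both groups receive the same series, so their curves remain comparable.

Then I wonder whether lavage is trustworthy after all that. Constriction can reduce fluid recovery, and ventilation can cause mild irritation. Yet substantial eosinophil recruitment takes hours, far longer than this procedure, and saline controls normally have almost none. Modest differences in recovery could hardly create or erase the many-fold rise expected. Twelve mice per group is reasonable for the noisier mechanics, with blinding and mixed order covering operator and time-of-day effects.

I am confident that this work will give you a sound basis for deciding on the lot. It measures both properties you care about against the appropriate control, so go ahead as planned.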